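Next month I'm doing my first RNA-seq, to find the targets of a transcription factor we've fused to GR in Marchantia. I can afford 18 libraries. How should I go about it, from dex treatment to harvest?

I'd use one short dex treatment, with and without cycloheximide, which blocks translation and so helps identify direct targets.

1. Allocate 12 libraries to your GR line: mock, dex, cycloheximide, and both, each in triplicate. Use six for the parental line with mock or dex, to exclude effects of dex itself.
2. Grow gemmae for 10 to 14 days on half-strength B5 agar, in three independent batches. Float the plants in liquid medium overnight so handling responses subside.
3. Pilot by qPCR at 1, 2, 4 and 8 hours if you have a candidate target, and take the earliest clear response. Otherwise, use 3 hours and a line with a clear dex phenotype.
4. Add 10 µM dex, matching solvent throughout. Start cycloheximide, at around 50 µM, 30 minutes earlier.
5. Pool about ten plants per sample, blot and freeze immediately, at the same time of day for each batch. Freeze spares too.
6. Extract with DNase treatment, check integrity, and order stranded poly(A) libraries at 20 million reads each.

In DESeq2, include batch and compare dex with mock, then the combination with cycloheximide alone. Your best candidates respond in both, but not in the parent.

If downstream responses matter more than directness, spend the six cycloheximide libraries on mock and dex at 24 hours.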